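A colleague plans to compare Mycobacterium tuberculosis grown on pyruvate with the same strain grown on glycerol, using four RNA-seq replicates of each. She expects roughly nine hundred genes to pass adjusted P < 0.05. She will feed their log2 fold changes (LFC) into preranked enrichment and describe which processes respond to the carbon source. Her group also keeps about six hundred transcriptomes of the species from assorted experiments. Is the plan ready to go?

It needs one addition. Genes that vary widely in general show larger fold changes, so in this bacterium her ranking will lean toward habitually variable pathways. Removing that trend shifts hits toward tightly constrained ones.

She should filter and normalize the group's collection, then fit each gene's standard deviation of log2(RPKM + 1) against its mean by LOESS (span 0.7, degree 1). The residual plus the average fit is its plasticity.

If plasticity has a positive Spearman correlation with |LFC| among her significant genes, she should fit log10|LFC| on log10(plasticity), treating induced and repressed genes separately (span 0.5, degree 1). With residual e and the direction's mean fit m, each gene scores sign(LFC) × (10^e + 10^m). Once the correlation is near zero, she can run enrichment on both rankings.

On average, about a quarter of the pooled hits appear only after adjustment, and nearly a fifth only before it. Nobody has established that the adjusted list is truer, and it might discount important responses. I would approve the plan provided she reports both, verifies new pathways independently, and treats none of the vanished ones as refuted.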